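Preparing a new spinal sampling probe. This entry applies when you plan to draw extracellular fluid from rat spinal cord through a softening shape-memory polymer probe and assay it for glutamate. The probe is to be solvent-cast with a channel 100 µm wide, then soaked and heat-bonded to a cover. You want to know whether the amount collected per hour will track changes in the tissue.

The amount collected depends on flow, and therefore on channel depth after assembly. In poly(vinyl acetate)/cellulose nanocrystal films, soaking and bonding remove half or more of a cast 100 µm channel's depth. Pressing the dried film on its mold at 90 °C for an hour prevents this, although some such channels still collapse in rat cortex.

Your polymer may differ. Press half a film, soak and bond both halves alike, and compare three cross-sections each with their starting depths. Begin with pressed 50 µm channels, and verify sampling in a few animals before expanding.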